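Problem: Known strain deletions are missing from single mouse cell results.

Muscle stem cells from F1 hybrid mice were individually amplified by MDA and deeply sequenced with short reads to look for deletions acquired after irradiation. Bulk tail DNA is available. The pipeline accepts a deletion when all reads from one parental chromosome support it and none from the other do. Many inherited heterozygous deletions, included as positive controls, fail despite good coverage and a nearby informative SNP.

Likely cause: The aligner occasionally misplaces or misclips a junction read, which is then scored as intact. An all-or-nothing rule rejects around 30% of authentic deletions this way.

Remedy: Build a clipped-sequence consensus at each breakpoint. Score reads exceeding 70% identity to it as support if they are clipped within 3 bp, or unclipped but mismatching the reference. Require two supporting reads. Most importantly, let the carrier chromosome have one non-supporting read. Reject at two, or at any supporting read from the other parent's chromosome.

Offset the extra artifacts separately in each cell. After removing germline events, calculate T(c) as candidates having c supporting reads per position having c phaseable reads. Fit a constant k1 plus an error term k2·exp(−k3(c−2)), with no negative parameters. Set minimum support to the first count where errors account for less than a tenth of T, summing both from that count up. Omit cells that cannot be fitted or show no decline.

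Verification: Rerun the controls at tolerances of zero and one. Evidence for kilobase events is thin, so inspect those for internal loss of depth and heterozygosity.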